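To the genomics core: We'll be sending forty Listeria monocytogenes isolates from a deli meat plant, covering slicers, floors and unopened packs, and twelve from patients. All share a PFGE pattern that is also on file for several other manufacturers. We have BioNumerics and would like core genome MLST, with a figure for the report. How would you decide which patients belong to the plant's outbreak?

Thin sampling of the source is normally our first concern, but forty isolates from across the plant is a good spread. The harder matter is that the type isn't exclusive to one source. Wherever a lineage has settled in several places, a slowly changing resident of one can resemble those of another more than they resemble their own most altered relatives.

A patient who ate another manufacturer's product could thus be fewer alleles from your slicer isolates than your floor isolates are. The customary seven-allele limit would count that patient in, and so could UPGMA, making the outbreak look too large.

We would assign patients by clade and treat even very short distances as supporting information. Please add unrelated isolates with that pattern, and one of the same sequence type with a different pattern for rooting. We'll run assembly-based and assembly-free calling, take the summary calls, and ignore missing loci pairwise. Your figure will be a neighbor-joining tree with distances alongside, as minimum spanning trees can leave the boundary ambiguous.

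Patients on the branch with the plant isolates and linked cases will be provisional members. To confirm them, we'll map reads to a closely related closed genome, filter out variants occurring three or more to 1,000 bases, and build a bootstrapped maximum likelihood tree. We'll check that both trees exclude the unrelated isolates, then go through the list against your traceback.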